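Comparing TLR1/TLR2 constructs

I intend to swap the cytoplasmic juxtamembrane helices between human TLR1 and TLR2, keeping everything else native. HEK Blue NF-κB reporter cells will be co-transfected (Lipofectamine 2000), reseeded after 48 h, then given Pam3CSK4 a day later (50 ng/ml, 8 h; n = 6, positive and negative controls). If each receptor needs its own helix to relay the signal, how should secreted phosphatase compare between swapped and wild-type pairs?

Let's follow one cell through the experiment. It takes up the plasmids, spends two days making receptors, is detached and replated, and meets Pam3CSK4 about 72 hours after transfection. Is it still ready to respond? Detachment may stress it or clip surface proteins, but it has a day to recover and replace them. Division dilutes the plasmids, yet transient expression in HEK cells is normally still substantial at three days. Reseeding also discards the phosphatase secreted so far. We would have to lose most of the wild-type response to spoil the comparison, which is unlikely and would show in the controls.

Next we ask which partners the receptors meet. HEK293 cells have some endogenous TLR1 but essentially no functional TLR2, assuming we use the reporter line without added TLR2. Could native TLR1 rescue the swapped pair? It would have to pair with our swapped TLR2, which on this hypothesis cannot relay the signal, so there is no rescue. It could, however, mask the defect if we tested swapped TLR1 alone with wild-type TLR2.

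Finally, a chimera might be held inside the cell and never meet the ligand. With the ectodomains and transmembrane helices unchanged, severe retention is not the likeliest outcome. It would also lower the signal, so it affects our interpretation more than our prediction, and surface staining would settle it.

We should therefore expect clearly less Pam3CSK4-induced phosphatase from the swapped pair than from the wild-type pair. Eight hours at 50 ng/ml should give a good wild-type response, while the swapped pair should stay near its own unstimulated level if the requirement is absolute, or give an intermediate response if it is partial.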